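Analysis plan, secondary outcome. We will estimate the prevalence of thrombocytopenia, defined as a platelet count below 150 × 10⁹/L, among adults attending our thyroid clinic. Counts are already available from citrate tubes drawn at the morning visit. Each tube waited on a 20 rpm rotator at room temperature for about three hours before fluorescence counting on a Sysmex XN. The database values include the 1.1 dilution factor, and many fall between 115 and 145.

We will not classify participants directly from these values. Three hours of gentle rotation clumps platelets in citrate and lowers counts by about 30%, roughly twice the loss in standing tubes, so a 10–20% allowance is insufficient. Beside each measurement we will list an approximate fresh count, calculated as the stored value / 0.70. Values of 115–145 thus become about 165–205 and are probably normal. Because individual losses vary widely, prevalence will rest on promptly counted redraws from everyone below threshold, using EDTA unless it clumps that participant's platelets.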